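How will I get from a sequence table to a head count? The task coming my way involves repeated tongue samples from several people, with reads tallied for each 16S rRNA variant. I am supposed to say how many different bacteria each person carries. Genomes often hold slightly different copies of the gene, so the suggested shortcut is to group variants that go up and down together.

A count made that way could come out too low while looking perfectly tidy. The human tongue carries variants from different families that shadow each other closely, and each such merger would very likely erase an organism. Yet counting every variant has its own flaw, since two tongue Veillonella variants a nucleotide apart do occur in one reference genome.

So I need genome evidence. I'll collect pairs correlated within a person in both counts and proportions, classify them against a curated reference, and BLAST them against whole genomes of those taxa and close kin, comparing best full-length matches.

Different taxa with cross-matches far below the usual 99% between copies, such as under 90%, count as two.

If a genome includes both, I'll plot their read ratio over time. Staying near its copy ratio earns a provisional merge. Straying beyond counting and technical noise, or one being abundant alone, keeps them apart.

For close pairs never found together, the right genome may just be missing. I'll call those unresolved and hand over a lower and an upper count.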